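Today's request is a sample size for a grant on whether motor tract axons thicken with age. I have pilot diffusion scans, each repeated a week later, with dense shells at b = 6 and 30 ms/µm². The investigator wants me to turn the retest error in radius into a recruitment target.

I could power this perfectly and still be measuring glia. Their processes can enlarge spherical-mean (SM) radii and, usually less, spherical-variance (SV) radii, although SV drops somas. Axons alone would make these equal, which retest error cannot check.

So I'll take normalized harmonic norms of orders zero (SM) and two (SV), and put y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) separately into r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with each shell's gradient factor κ = 7γ²G²δ/(48D₀). If neither noise nor plausible diffusivities, chiefly D∥, explain a split, I'll size the grant around effective MR radii and drop the axon-specific claim.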